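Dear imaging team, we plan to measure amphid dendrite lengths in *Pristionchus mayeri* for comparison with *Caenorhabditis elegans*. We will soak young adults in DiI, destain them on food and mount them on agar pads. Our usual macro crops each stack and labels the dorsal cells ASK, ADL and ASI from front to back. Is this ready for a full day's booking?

Thank you for the details. Your macro takes its names from a staining pattern established in a different organism. A marker moved beyond where it was checked can select other cells and still give a plausible image. In mouse placenta, for instance, a genetic label for vessel lining also marks tissue around maternal blood, probably because both express the same gene, so those spaces can be mistaken for fetal vessels. If DiI fills a different set in your worms, you could report differences between neurons as differences between species.

There is a close precedent. In *P. pacificus* the three dorsal cells look conventional but are most likely ADF, ASK and ADL, because the putative ADF fills and ASI doesn't. Your macro would misname all three. We can't say whether *P. mayeri* follows suit, so please book a short pilot first.

Collect uncropped stacks from nose to beyond the cell bodies. Look for the axon that bypasses the amphid commissure, reaches the nerve ring laterally and branches dorsally and ventrally, which identifies ADL. If that cell comes last, check the first for ADF's two cilia on a bulbous base, and revise the macro's labels accordingly.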